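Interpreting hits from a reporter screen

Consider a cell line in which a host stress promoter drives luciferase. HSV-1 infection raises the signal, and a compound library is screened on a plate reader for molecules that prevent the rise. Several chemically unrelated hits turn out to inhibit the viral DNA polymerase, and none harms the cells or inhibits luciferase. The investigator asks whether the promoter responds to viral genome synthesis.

Chemical diversity cannot settle this question, because every such hit reduces templates and hence viral RNA. Challenge the reporter with an ICP4 mutant, which remains transcriptionally busy without replicating. In parallel wells for each condition, spike equal quantities of total RNA before ribosomal depletion, verify stable rRNA, and divide viral reads by spike-in reads. Activation by the mutant, backed by flat genome qPCR and a rise in the endogenous transcript, excludes a strict replication requirement. Silence remains ambiguous unless a nonreplicating infection attains viral RNA levels that accompany activation.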